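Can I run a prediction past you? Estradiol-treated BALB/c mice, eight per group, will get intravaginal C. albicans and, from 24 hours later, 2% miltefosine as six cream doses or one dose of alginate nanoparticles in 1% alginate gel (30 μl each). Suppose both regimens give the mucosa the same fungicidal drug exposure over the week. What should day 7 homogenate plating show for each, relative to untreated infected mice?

I'll follow the yeast from mucosa to colony. Estradiol sustains infection, so untreated mice should still yield plenty on day 7. Could the vehicles change that? Repeated cream application might dislodge some cells, and alginate might trap some, but attached and invading fungi remain and regrow. Neither carrier is likely to rival a fungicidal exposure, although drug-free vehicles would measure their contribution.

Next, homogenisation releases the surviving yeast together with any leftover drug, which could keep killing in the tube. Each dose holds about 600 μg, so 1% retained in 1 ml would give roughly 6 μg/ml, somewhat above typical inhibitory concentrations in broth. However, leakage and mucosal shedding remove formulation, and miltefosine binds strongly to the proteins and membranes abundant in homogenate. Serial dilution and diffusion into agar lower the free concentration further. I doubt carryover would dominate with prompt, cold processing, and counts that scale with dilution would be reassuring.

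Given equal fungicidal exposure, I expect both regimens to yield clearly fewer colony-forming units per gram than untreated mice, with similar reductions for the single nanoparticle dose and the six cream doses. I wouldn't assume sterile tissue, and the information given doesn't fix the size of the drop.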